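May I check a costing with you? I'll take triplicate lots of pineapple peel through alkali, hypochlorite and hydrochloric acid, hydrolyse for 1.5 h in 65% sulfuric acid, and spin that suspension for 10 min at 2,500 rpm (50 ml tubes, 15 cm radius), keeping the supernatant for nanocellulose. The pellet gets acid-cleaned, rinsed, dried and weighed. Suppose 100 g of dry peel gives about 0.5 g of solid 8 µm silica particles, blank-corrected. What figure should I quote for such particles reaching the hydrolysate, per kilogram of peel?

Your weighed pellet stands in for all the particles in the hydrolysate, and the blank only corrects for material added by the procedure. It cannot reveal particles left in the supernatant, so the spin deserves a check, particularly as 65% sulfuric acid is much denser and more viscous than water.

At 2,500 rpm and 15 cm you have about 1,050 g. Taking rough values of 2.0 g/ml for plant silica, 1.55 g/ml for the acid and 7 mPa·s for its viscosity, Stokes' law gives an 8 µm particle a speed of a little over 2 mm per second. Allowing for the weaker field near the top of the tube, it crosses 10 cm in about a minute. You spin for ten, so settling would have to be roughly ten times slower before recovery suffered. Suspended cellulose could thicken the liquid, but 1.5 hours in acid this strong breaks down the long fibres that would form a trapping network. A freely pouring hydrolysate should clear of these particles.

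The other difference is between the silica originally in the peel and the silica that survives pretreatment. Alkali can dissolve some, and washing can carry some away. That would matter if you were quoting the peel's total silica content, but you want the particles reaching the hydrolysate, so those upstream losses are properly included. The later acid cleaning should remove very little silica, provided it involves no hydrofluoric acid.

Quote about 5 g of these particles per kilogram of dry peel, or 0.5% by mass, for this process, with no correction for the spin. If your costing uses fresh peel, multiply by its measured dry-matter fraction.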